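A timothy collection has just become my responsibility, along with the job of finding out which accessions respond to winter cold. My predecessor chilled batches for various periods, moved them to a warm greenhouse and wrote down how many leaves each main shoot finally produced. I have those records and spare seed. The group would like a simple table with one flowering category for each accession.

What can these records tell me? A falling count would support a response. A level one leaves the question open, because timothy can head much sooner after cold, or only after cold, with little change in leaves. Those rows get marked undetermined.

So I need to watch flowering itself. I'll chill vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks, timed to reach 15–20 °C together. The lighting will shape my answer, since a northern accession can depend on cold at 16 hours and do without it at 20. I'll use 16 and print that in the table header.

I need about 100 days of heading records, including failures to head. Stems alone could fool me, so I'll distinguish generative tillers from vegetative and merely elongating ones, keeping main and side tillers apart.

My categories will be cold-requiring when chilling is indispensable, facultative when it speeds or increases heading, and unresponsive when plants head equally well regardless. The evidence behind these conditions is slim, so I'll include known northern and southern checks and run everything twice.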